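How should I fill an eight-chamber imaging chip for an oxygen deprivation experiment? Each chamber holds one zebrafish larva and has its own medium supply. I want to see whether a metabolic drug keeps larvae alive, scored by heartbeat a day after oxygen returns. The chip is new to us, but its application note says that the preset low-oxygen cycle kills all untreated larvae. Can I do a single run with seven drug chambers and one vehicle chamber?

Split each run evenly between drug and vehicle, and do enough runs to detect a benefit even if some vehicle larvae live.

Your layout works only if untreated survival really is near zero. Imagine it is one half. An inactive drug then leaves three or four hearts beating, and in every second run the vehicle larva dies and makes that look like a rescue.

The known example comes from a distant system: some untreated African green monkeys survive a Malaysia-strain Nipah challenge reported to be uniformly lethal. I can't tell you whether your application note will fail similarly, but the probabilities work the same way on a chip.

1. Ask the vendor how many untreated larvae were tested at your age, temperature and cycle. If all n died, the upper limit on survival is 1 − 0.05^(1/n), with one-sided 95% confidence. A single larva leaves that limit at 95%, and ten leave it at about 26%.

2. Decide what improvement would matter, and compute power for several vehicle survival rates. Use a total that covers the plausible range. Expect to need several runs, since at 50% baseline survival even six per group usually misses a perfect drug.

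3. Randomize four chambers to each condition in every run, so that treated larvae always have concurrent controls.

4. Verify the oxygen drop in each chamber, and score all larvae at the same time by the same rule. A fully exposed vehicle survivor tells you that the cycle isn't always lethal on your bench.

5. Compare the groups with an exact test stratified by run, and report both survival fractions and their difference.

You can trim the vehicle share later if many recent controls on your chip consistently die. Until then, load four and four.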